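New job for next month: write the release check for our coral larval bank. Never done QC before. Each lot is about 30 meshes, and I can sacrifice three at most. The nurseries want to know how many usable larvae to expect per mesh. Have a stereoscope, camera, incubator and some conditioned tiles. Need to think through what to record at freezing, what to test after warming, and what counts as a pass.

I'd base release on the number and size of swimmers per mesh 24 hours after warming, backed by a settlement test. Vitrified coral larvae can apparently crack into pieces that look and swim like small larvae, so counts alone could overstate recovery two- to threefold. This may vary by species, so I'll measure each lot. I'll sacrifice three meshes, randomly chosen from the start, middle and end of the run, after at least a day in storage.

At freezing, I need to:

- Record species, parents, larval age, cryoprotectant batch, exposure times, operator and storage position.
- Photograph every loaded mesh before cooling for counting later, without extending cryoprotectant exposure.
- Run unfrozen and cryoprotectant-only controls, each with three dishes of about 30 larvae, to separate poor larvae from toxicity or freezing damage.

For testing, I'll follow the nurseries' exact warming protocol and keep each mesh separate:

- Count recovered larvae, then hold them in filtered seawater at home reef temperature, usually 26 to 28°C.
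- Score normally shaped, forward swimmers at 2 and 24 hours, removing dead ones. Short videos make this easier.
- At 24 hours, photograph about 100 random swimmers with a scale, and controls at the same developmental age. Estimate volume as (4/3)πb²c, with b half the length and c half the width. A much lower median than both controls suggests fragmentation, even if counts haven't risen.
- Once they're old enough to settle, offer tiles and count attached, metamorphosed settlers at 48 hours and one week, including undersides and dish walls. Controls get the same tile batch at the same developmental stage.

My provisional pass is an average of at least 50 swimmers per 100 loaded at 24 hours, no mesh below 30, no marked drop in volume, and settlement at least half the unfrozen rate. These are starting values to agree with the nurseries before testing and revisit after several lots. If controls barely settle, that test is inconclusive. Lots that miss get held for review or released with a lower stated yield, since small swimmers may still settle and rare parents may justify keeping them.

The certificate should give expected swimmers and settlers per mesh, with the observed range and median volume relative to unfrozen controls. For example, 100 loaded, 60 swimmers and 40% of those settling gives 24 settlers. If the swimmers are undersized, 60% is only an upper bound on survival. Three meshes give only a rough estimate, so nurseries should plan around the lowest.

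Before next month, I'll write the scoring sheet and rehearse warming with blank meshes.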